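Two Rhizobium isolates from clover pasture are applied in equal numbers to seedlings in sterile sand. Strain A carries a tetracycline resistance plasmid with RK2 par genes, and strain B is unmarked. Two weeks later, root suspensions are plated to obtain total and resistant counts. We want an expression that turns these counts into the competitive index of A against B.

A resistant count measures only cells that still hold the plasmid. Nothing selects for it in sand, and some wild isolates lose it readily despite par genes.

Let the true final counts be A and B, and let r be the fraction of A retaining the plasmid. Selective plates show rA. Subtraction gives the rival B + (1−r)A, so each plasmid-free cell distorts both counts. For an equal, fully marked starting dose of A, the apparent index is rA/[B + (1−r)A]. Setting A = B gives r/(2−r), so half retention makes an equal competitor look threefold weaker. Replication cannot remove this bias.

We therefore need r separately. Grow A alone without antibiotic for about 20 generations, and also on clover until harvest. Plate nonselectively and patch at least 100 colonies from each onto tetracycline. Use the resistant fraction from plants, since culture may differ.

If r is near 1, the counts stand. Otherwise, assign sensitive colonies from the mixture by strain-specific PCR. Failing that, approximate A as resistant/r before subtracting. With corrected final and initial shares p and p₀, the index is [p/(1−p)]/[p₀/(1−p₀)].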